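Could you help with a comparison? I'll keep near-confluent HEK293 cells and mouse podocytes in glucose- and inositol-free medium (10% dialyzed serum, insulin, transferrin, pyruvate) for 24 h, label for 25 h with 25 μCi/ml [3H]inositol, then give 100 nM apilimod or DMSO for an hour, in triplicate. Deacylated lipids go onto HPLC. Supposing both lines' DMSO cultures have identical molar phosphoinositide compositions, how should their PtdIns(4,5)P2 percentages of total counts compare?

The obvious expectation is that the percentages will match. Each phosphoinositide carries one inositol ring, which survives deacylation, so its share of the lipid counts equals its molar share provided that all the species have the same specific activity. Differences in uptake or cell number change the total counts but cancel when you take a percentage.

What could undo this is incomplete equilibration. Near-confluent cells divide slowly, and podocytes may renew their lipids more slowly than HEK293 cells, so 25 hours might not bring both to the same extent of labeling. To distort the comparison, however, PtdIns(4,5)P2 would have to lag substantially behind PtdIns, and by different amounts in the two lines.

That is unlikely here. The tracer enters through PtdIns, and the same ring then passes into PtdIns4P and PtdIns(4,5)P2 through kinase and phosphatase cycles that run over minutes to tens of minutes. A 25-hour incubation allows many rounds of exchange. Even if one line has labeled a smaller fraction of its PtdIns, its PtdIns(4,5)P2 will closely track that precursor. A large, isolated pool of unlabeled lipid would be needed to break the relationship, and nothing here suggests one. The preceding day without inositol, together with dialyzed serum, also favors labeling by reducing competition from unlabeled inositol.

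The straightforward expectation therefore holds. The two lines' DMSO cultures should give essentially the same PtdIns(4,5)P2 percentage, within the scatter of your triplicates, even if their absolute counts differ considerably. As a rough guide, expect a few percent of the total inositol lipid counts in both.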